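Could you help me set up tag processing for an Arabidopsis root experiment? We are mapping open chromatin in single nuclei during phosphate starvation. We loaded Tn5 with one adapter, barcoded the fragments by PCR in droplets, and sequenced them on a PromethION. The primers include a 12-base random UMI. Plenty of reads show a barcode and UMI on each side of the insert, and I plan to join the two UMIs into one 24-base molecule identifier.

What stands out is your use of one adapter, which leaves every strand able to pair with itself. An untagged end can then apparently copy the tag at the other end. Your 24-base identifier would usually be the same UMI twice, with twice the opportunity for error.

Use that redundancy instead. Reverse-complement one tag, correct the cell barcodes against each other, and put unresolved conflicts aside. Make a histogram of distances between paired UMIs, then choose an edit-distance threshold that admits the near-zero group but few pairs shuffled within a nucleus. Take a UMI consensus only for reads that pass. Keep the unmatched and singly tagged reads as well, and collapse duplicates by nucleus and insertion sites, since a fragment may be primed repeatedly.

In mammalian material, roughly four fifths of doubly tagged reads can be expected to match. The behavior should extend to plants because it follows from adapter design, but measure your own proportion. Also verify that matching reads have diverse UMIs and inserts that align just once.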